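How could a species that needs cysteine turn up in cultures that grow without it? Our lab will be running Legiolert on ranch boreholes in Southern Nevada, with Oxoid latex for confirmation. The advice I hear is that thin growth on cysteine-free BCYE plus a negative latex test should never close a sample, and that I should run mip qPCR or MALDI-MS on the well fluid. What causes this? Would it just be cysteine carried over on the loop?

It is not carryover, since the weak growth persists on subculture. In groundwater from your region, some Legiolert wells containing L. pneumophila do give slow, sparse, typical-looking growth without cysteine and react with neither serogroup 1 nor 2–14 latex. These samples are non-serogroup 1 by qPCR.

The cause is unsettled. One candidate is an atypical strain. Another is a mixed well, in which a lookalike grows on the cysteine-free plate while the L. pneumophila needs cysteine as usual but escapes the latex antibodies. In that case, identifying a colony from that plate would give you the wrong organism. Well fluid works under both explanations and saves at least two days.

So log these samples as presumptive, pellet 1 mL from a large positive well (13,000 × g, 2 minutes), and run species-specific mip qPCR on a heat lysate or MALDI-MS on a formic acid and acetonitrile extract. Expect about two thirds of samples that grow without cysteine to confirm. Try more positive wells before rejecting any, and report L. pneumophila when mip amplifies or either duplicate spot scores above 2.00 for the species.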